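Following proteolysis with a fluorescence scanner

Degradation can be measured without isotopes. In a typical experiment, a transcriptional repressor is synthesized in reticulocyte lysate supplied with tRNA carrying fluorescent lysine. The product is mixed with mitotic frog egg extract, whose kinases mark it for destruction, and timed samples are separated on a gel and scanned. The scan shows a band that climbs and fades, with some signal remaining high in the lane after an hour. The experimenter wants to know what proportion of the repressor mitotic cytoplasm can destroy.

Reading that proportion directly from the scan assumes that the protein arrived unmodified. Whatever the label, however, lysate kinases can phosphorylate it during synthesis. If moderate phosphorylation triggers destruction and heavy phosphorylation protects, this head start carries extra molecules into the protected state, and the degradable proportion looks too small.

To test for this, divide the translation. Leave one portion untreated and incubate the other with alkaline phosphatase on agarose beads for 30 minutes at 37°C, using enough to collapse the protein to its fastest band. Immobilization matters because soluble enzyme would travel into the extract. Pass both portions through desalting spin columns, which retain the beads, and add 2 µL of each to 18 µL of the same extract at 25°C.

For each sample, divide the summed fluorescence of all the protein's forms by the sum at time zero. If the bias is present, treated protein reaches the top band later and disappears more completely. The effect is documented for only one muscle transcription factor, so let this comparison decide. Matching curves mean that treatment is unnecessary.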